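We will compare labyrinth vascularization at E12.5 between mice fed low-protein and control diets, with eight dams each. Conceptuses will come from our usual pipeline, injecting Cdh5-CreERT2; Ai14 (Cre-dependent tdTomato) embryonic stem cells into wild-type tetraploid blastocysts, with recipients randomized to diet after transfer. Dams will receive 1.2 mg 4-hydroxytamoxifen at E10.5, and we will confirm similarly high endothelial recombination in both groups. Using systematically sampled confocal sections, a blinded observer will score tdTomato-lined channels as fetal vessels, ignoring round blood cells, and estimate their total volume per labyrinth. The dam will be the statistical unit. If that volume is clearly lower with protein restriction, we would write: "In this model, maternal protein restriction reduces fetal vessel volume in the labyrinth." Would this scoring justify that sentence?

The score registers channels lined by cells that expressed Cdh5-CreERT2 around E10.5, or by their descendants. It measures fetal vessels only if maternal blood spaces stay unlabelled and fetal vessels are labelled equally under both diets.

Maternal spaces in the labyrinth are lined by trophoblast, and some trophoblast expresses Cdh5, so in a conventionally bred conceptus a red lining could be ambiguous. Here, however, trophoblast derives from the wild-type tetraploid host and carries neither Cre nor reporter. The stem cells supply the epiblast, including the allantoic mesoderm that forms labyrinth endothelium. Neither trophoblast nor the recipient's own tissue can therefore produce a red channel. Blood cells descended from labelled haemogenic endothelium may fluoresce, but round cells are excluded, and scattered macrophages do not form channel linings.

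The converse risk is a real vessel without label. The labyrinth expands considerably between E10.5 and E12.5, but its new vessels grow from existing endothelium, which passes on the recombined reporter. Diet could alter 4-hydroxytamoxifen handling, or host cells could contribute some unlabelled endothelium, but either would matter only by lowering the labelled fraction, and similarly high endothelial recombination is to be confirmed in both groups.

Tetraploid complementation and 4-hydroxytamoxifen may themselves affect placental development. Both groups receive them, diet is randomized after transfer, and the sentence is restricted to this model, so they do not confound the comparison. Systematic sampling and blinding address selection and scoring bias, while analysis by dam avoids counting littermates as independent.

Finally, a lower total could reflect a smaller labyrinth, fewer vessels or narrower ones. Each is still a reduction in fetal vessel volume, and the sentence claims nothing about density or mechanism. Because the estimate is a total per labyrinth, expansion of other tissue cannot mimic a loss.

The scoring therefore measures what the sentence names. The study should proceed as planned, and a clearly lower volume would justify the sentence as written.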